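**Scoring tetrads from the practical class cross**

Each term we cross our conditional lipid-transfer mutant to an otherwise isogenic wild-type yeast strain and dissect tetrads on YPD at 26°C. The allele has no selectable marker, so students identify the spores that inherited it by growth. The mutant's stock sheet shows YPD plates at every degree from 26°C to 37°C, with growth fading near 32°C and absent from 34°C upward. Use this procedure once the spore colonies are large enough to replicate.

1. Replicate each dissection plate to YPD at 26°C and 37°C. One warm plate suffices because the stock sheet covers the whole range in this background and shows no recovery. Uncharacterized lipid-binding mutants also need 35°C, since some fail there yet grow at 37°C, possibly helped by a heat-induced rise in their lipid ligand.
2. Patch both parents onto each plate, so that a faulty medium or incubator is obvious.
3. Check the shelf temperature and avoid tall stacks, because slowly warming plates allow extra divisions.
4. Score after two days. Call a spore mutant if it grows at 26°C and fails at 37°C. Repeat any that fail on both plates, as the transfer may have missed them.
5. Look for two mutant and two wild-type spores in each complete tetrad, which is how a single locus segregates. Restreak exceptions, since heavy transfers can resemble growth.
6. Save strains from the 26°C plate, because the warm plate selects for suppressors.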